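In practical experience, several common acetoxymethyl (AM) ester calcium dyes give little usable cytosolic signal in cultured migratory locust neurons. Borrowing a dye and loading protocol from another insect can therefore mislead, because a flat trace may reflect a failed indicator in a responsive neuron. Bulk loading itself is feasible: cultured locust antennal lobe neurons loaded with Cal-520 AM respond clearly to cholinergic agonists and to the calcium ionophore calcimycin.

One untested explanation for the failures is that the neurons rapidly move dye into intracellular compartments and expel it. Poor uptake or incomplete ester cleavage could instead leave too little active dye in the cytosol.

Either way, start new experiments with Cal-520 AM. The following recipe works, although the recommendation rests on successful use rather than a matched comparison of dyes.

1. Wash the cells for 10 minutes in L15 medium with 10 mM HEPES at pH 7.3.
2. Load with 8 µM Cal-520 AM in that medium for 90 minutes at 30 °C.
3. End each recording with 5 µM calcimycin in calcium-containing medium. A clear response confirms that the dye reports calcium, but not that it detects small transients.

Before using another dye or locust preparation, load matched samples with your dye, Cal-520 or nothing. After a normal session length, give each sample vehicle, a stimulus such as 10 µM carbachol, then calcimycin. A dye passes if fluorescence is diffuse and both responses clearly exceed vehicle and unloaded controls. Keep yours if it passes and reveals about as many responding cells as Cal-520. Otherwise, use Cal-520 if it passes. If neither passes, examine loading, cell health, reagents and optics. This detects dye failure without identifying its cause.

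Experience of dye failure includes thoracic ganglion cultures. The Cal-520 recipe is established in antennal lobe neurons from fifth instar Locusta migratoria cultured for at least seven days. Do not assume that it carries over to fresh cultures, adult or thoracic neurons, intact tissue or other locust species.

The usual methods remain right where they already work. These include AM dyes that give stable, validated responses in insect cultures, injected Oregon Green BAPTA-1 for single locust projection neurons in the intact brain, and genetically encoded indicators in Drosophila. For bulk loading of cultured locust neurons, choose Cal-520 AM first, and do not interpret a flat trace without a clear ionophore response.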